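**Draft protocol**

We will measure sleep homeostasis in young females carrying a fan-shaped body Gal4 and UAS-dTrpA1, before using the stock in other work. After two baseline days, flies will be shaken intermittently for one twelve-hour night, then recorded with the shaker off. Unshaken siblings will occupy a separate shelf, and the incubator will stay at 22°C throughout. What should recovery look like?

**Comments**

Shaking can produce false beam counts, but recovery is recorded with the shaker off.

Opposite sleep changes in driver-bearing flies recall a known trap, in which a label recruits unintended cells and their effect is misassigned. After activation of one central complex driver, an apparent rebound probably comes from the ventral nerve cord, hence the use of tsh-Gal80.

Those cells must be activated, however, and dTrpA1 is effectively closed at 22°C. This is ordinary mechanical deprivation. Expect extra sleep, mostly the next morning, and read it as rebound.

1. Verify that shaking prevented most sleep.
2. Record a full recovery day.
3. Subtract each fly's baseline, then compare with unshaken siblings.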